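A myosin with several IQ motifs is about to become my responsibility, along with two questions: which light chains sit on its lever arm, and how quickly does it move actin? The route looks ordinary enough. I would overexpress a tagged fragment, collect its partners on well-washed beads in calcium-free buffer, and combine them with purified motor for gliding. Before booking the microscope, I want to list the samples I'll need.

I shouldn't let one bead condition write my recipe. Truncated human myosin-19 enriches RLC12B but not calmodulin after heavy EGTA washes, while needing calmodulin for full speed in EGTA. Its gliding buffer should have 4 µM calmodulin and no spare RLC12B, which slows the supplemented motor.

My list therefore starts with pulldowns in 1 mM EGTA and 1 mm calcium, each beside a construct without IQ motifs. A hit in either stays, and calmodulin stays by default. Next come two EGTA gliding chambers from one preparation, one plain and one with calmodulin. I'll score speed as well as uniformity, since smooth movement can still be slow.

Is this certain to help? For human myosin-19, I can count on calmodulin roughly tripling the speed. It isn't established that other myosins follow suit, so for mine 4 µM is a first concentration to try and then adjust. If the supplement makes gliding faster and more even, it goes into my standard buffer. If both chambers run well and equally fast, I'll work without it.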